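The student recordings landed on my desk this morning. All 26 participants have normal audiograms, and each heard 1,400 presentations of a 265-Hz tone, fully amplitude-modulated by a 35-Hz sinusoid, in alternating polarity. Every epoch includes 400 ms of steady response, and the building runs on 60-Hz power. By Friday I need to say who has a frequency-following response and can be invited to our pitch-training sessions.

If I look only at 265 Hz, I could turn away someone who follows the tone perfectly well. The stimulus also has sidebands at 230 and 300 Hz, and in some normal listeners only a sideband rises above the noise. Since 300 Hz is a mains harmonic, I am fixing 230 and 265 Hz as everyone's targets.

I need the difference between the two polarity averages, as their sum would erase both peaks. Transforming 400 ms without padding gives 2.5-Hz bins, with both targets exactly on a bin. I will divide the power at each by the mean of 20 neighbors, leaving out the other target and multiples of 35 and 60 Hz. Using F(2, 40) at 0.025 per target, a ratio above 4.05 at either frequency qualifies the student.

Support for sideband-only responses is sparse, and a missing carrier may just reflect noise, so I will retest such cases. I also want the whole rule run on 1,400 silent epochs and with the earphone tube clamped, because leakage contains 230 Hz too. If both targets fail, I will check noise and usable trials, then report a non-detection without implying a hearing problem.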